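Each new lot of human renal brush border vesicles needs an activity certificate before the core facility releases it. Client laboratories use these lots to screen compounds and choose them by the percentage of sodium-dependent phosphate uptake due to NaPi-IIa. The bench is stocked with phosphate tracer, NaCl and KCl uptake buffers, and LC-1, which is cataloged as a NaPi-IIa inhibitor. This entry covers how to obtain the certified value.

1. Obtain BAY-767, which is selective for NaPi-IIa. Despite its listing, LC-1 stops all three SLC34 carriers and would overrate a lot by around 20–40 percentage points.
2. Assay vehicle, BAY-767, and LC-1 aliquots together. Titrate both drugs, because partial block distorts the shares.
3. Deduct each KCl reading from its NaCl partner to remove sodium-independent uptake.
4. Certify vehicle minus BAY-767, as a percentage of vehicle, since only this difference isolates NaPi-IIa.
5. On the same scale, list BAY-767 minus LC-1 as NaPi-IIb/c and uptake surviving LC-1 as non-SLC34, so clients know what else contributes.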